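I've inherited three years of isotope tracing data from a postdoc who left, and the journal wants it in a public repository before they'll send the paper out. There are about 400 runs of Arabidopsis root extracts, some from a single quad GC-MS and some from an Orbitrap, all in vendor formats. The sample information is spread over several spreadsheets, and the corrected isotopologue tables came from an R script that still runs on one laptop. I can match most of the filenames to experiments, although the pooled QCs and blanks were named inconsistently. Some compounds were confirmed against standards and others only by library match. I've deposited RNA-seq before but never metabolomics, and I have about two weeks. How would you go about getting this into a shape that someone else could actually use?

I'd use MetaboLights and open the submission today, asking the journal whether private reviewer access will suffice.

1. Back up everything, including the R script and sessionInfo() output.
2. Spend week one building a master sheet with one row per run: original filename, instrument, batch, sample type, treatment, tracer, labelling time and replicate. Identify QCs and blanks from timestamps and chromatograms, flagging unresolved files.
3. Meanwhile, convert to mzML with msconvert (GC-MS may need vendor export), keeping the originals.
4. Report standard-confirmed compounds as MSI level 1 and library matches as level 2.
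5. Upload by day ten, with one assay per instrument and both uncorrected and corrected tables, including fragment formulas and tracer purity.
6. Archive the script on Zenodo with a README, and have a colleague reproduce one table.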